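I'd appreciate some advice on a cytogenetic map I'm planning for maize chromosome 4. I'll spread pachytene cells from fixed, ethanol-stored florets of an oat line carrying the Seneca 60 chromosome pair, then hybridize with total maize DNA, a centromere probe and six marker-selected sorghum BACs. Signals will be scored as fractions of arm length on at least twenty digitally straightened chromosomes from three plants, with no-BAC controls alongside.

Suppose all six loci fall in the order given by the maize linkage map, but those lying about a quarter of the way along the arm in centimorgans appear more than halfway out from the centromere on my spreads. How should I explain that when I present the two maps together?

A FISH signal marks where a probe finds complementary sequence along the chromosome, whereas a centimorgan position reflects accumulated crossovers. The two should agree in order, but would agree in spacing only if crossovers were evenly distributed. In maize they are strongly suppressed across large pericentromeric regions and concentrated distally.

The signals could in principle come from repeats or duplicated sequences rather than the intended loci. However, total maize DNA identifies the right chromosome, and the no-BAC controls reveal background and signal from the other probes. Repeats would tend to give dispersed or clustered labelling, and spurious sites would be very unlikely to put six loci in the predicted order.

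Packing in oat might also differ from packing in maize. A uniform change in length cancels when positions are expressed as arm fractions. To move a locus from 0.25 to beyond 0.5, the proximal segment would have to lengthen more than threefold relative to the distal one. Modest local differences are plausible, but a distortion that large is not, particularly when the known crossover distribution already predicts the direction and approximate size of the shift.

The maps should be presented as collinear, with their different spacing explained by low recombination near the centromere. For these loci, more than half of the arm's pachytene length contributes only about a quarter of its genetic length, leaving three quarters of the crossovers in less than half of the arm. The distal portion therefore averages at least three times as many centimorgans per unit length. Drawing the maps side by side, aligned at the centromere with lines joining each marker, will show this clearly. The legend should state that positions are fractions of pachytene arm length for Seneca 60 chromosome 4 in oat, which are not directly equivalent to megabases.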